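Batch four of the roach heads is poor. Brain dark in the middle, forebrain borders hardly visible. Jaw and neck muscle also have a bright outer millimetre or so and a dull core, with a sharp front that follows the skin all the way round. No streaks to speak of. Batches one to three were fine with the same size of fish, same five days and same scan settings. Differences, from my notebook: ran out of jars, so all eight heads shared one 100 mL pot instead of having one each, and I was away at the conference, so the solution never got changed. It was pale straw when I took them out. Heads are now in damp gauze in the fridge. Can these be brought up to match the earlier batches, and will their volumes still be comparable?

Yes, they should restain well, and the volumes will probably be usable, though that needs checking. The pale solution and sharp front show that eight heads exhausted the iodine before it reached their centres.

1. Get them back into stain today, since they can dry out even in gauze. Use the original recipe, with 100 mL per head or whatever the earlier batches had. Any tightly sealed glass jar will do. Don't strengthen it to catch up, because that increases shrinkage.

2. Keep them dark at the usual temperature, agitate gently, and change the solution on your normal schedule, or sooner if it lightens. A vial of fresh stain makes a handy colour reference.

3. Run a quick scan of the largest head after two days, then daily. I'd expect roughly two to five days, but stop when the muscle front has gone and the central brain values match those of batches one to three.

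4. Rinse, mount and scan as before. If the outside has become too bright, a few hours in the stain's solvent should bring it down. If a core remains after a week, make a small opening in the skull roof, continue staining and record the change.

The risk to comparability is shrinkage, which depends on iodine concentration, time and acidity, so matching brightness doesn't guarantee matching volume. Plot brain volume against a measurement taken before staining, such as standard length, and see whether batch four falls on the same line as comparable earlier fish. Also compare the fraction of the braincase that the brain fills, since bone barely shrinks. Segment only the new scans, as the poor borders would bias the first ones.

If your experimental groups are spread across batches, include batch in the model and check that the conclusions hold without these eight. If batch four contains a whole group, put a few spare heads through each staining history to estimate the offset before trusting a small difference.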